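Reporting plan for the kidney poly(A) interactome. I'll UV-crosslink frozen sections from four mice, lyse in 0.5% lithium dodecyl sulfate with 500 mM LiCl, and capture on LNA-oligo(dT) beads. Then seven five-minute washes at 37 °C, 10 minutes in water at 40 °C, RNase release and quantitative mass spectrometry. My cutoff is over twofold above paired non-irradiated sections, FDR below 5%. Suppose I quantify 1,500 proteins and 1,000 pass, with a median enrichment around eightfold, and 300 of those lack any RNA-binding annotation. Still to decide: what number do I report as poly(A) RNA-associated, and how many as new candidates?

The count depends on whether passing the cutoff could reflect something other than contact with RNA. Kidney is rich in metabolic and mitochondrial enzymes, and traces of such abundant proteins could survive purification and look like unannotated binders. However, ordinary carryover occurs in the paired non-irradiated sections too, giving a ratio near one. To pass, it would have to more than double with irradiation, and at the median eightfold enrichment, the control background accounts for only about an eighth of the signal. Dodecyl sulfate, high salt and seven warm washes strip away noncovalent partners, while UV crosslinking between proteins is too inefficient to plausibly supply hundreds of hits. Abundance affects which binders are detectable, but simple contaminants should fall mainly among the 500 proteins that failed. A two-thirds pass rate is reasonable for a purification designed to recover little without crosslinking.

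A second possibility is that some proteins are crosslinked to copurifying ribosomal RNA or other non-polyadenylated nucleic acid, which the non-irradiated control would not expose. The LNA probe and the 40 °C water step address this, because loosely hybridised material is released while poly(A) tails stay bound. Residual ribosomal RNA may explain individual hits, but changing the overall picture would require substantial contamination to survive that step, and nothing given suggests this.

The report should therefore give 1,000 poly(A) RNA-associated proteins out of 1,500 quantified, of which 300 are new candidate RNA-binding proteins, with the twofold and 5% FDR criteria stated. That FDR implies up to roughly 50 expected false discoveries across the list, possibly concentrated among the unannotated proteins, but it is no reason to subtract from either count. The word "candidate" suits the 300, since they show UV-dependent capture but have not been individually validated.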